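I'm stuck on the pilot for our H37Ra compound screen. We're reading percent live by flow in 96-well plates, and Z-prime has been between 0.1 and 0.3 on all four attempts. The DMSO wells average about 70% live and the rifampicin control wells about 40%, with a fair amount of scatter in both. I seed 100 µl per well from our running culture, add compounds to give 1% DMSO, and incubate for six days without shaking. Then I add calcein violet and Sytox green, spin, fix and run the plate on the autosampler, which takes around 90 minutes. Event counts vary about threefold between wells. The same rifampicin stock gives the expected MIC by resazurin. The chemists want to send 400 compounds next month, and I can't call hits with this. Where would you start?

I'd start with the culture and gates, because 70% live in DMSO is low and uneven counts suggest clumping. Log-phase H37Rv reads about 90 to 95% calcein-only even after fixation, so check that fresh H37Ra does too. Your 30-point window needs standard deviations of 2.5 points for a Z-prime of 0.5, so it also needs widening.

1. The inoculum may be old or clumped, or the wells ageing by day six, which turns cells double positive. Grow a fresh frozen stock to OD600 0.4 to 0.8 with 0.05% tyloxapol, let clumps settle and seed at about 0.02. Fill the outer wells with water to limit evaporation.
2. A Sytox boundary set on unstained cells can cut off live ones. Draw it around the whole dual-stained, log-phase cluster, and check against heat-killed cells.
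3. Rifampicin stops growth well before membranes fail, which can take seven to eleven days, so percent live understates its effect. Add a faster control such as high-dose isoniazid, and measure live cells per µl using beads or volumetric counting.
4. Cells may be lost during spinning or settle during acquisition. Leave a consistent volume above the pellets and mix before each well is sampled.

First, check the gates in your existing files, then plot counts and percent live by read order and position. A time trend suggests settling or, less likely, dye drift, edge effects suggest evaporation, and random scatter suggests clumps or pellet loss. Then run one fresh-culture plate with alternating control columns, rifampicin at ten times MIC and some DMSO-free wells to check solvent toxicity. Sample spare DMSO wells on days zero and four to check for ageing.

If Z-prime stays below 0.5, screen the 400 by resazurin, after checking its Z-prime, and use flow to characterise the hits.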